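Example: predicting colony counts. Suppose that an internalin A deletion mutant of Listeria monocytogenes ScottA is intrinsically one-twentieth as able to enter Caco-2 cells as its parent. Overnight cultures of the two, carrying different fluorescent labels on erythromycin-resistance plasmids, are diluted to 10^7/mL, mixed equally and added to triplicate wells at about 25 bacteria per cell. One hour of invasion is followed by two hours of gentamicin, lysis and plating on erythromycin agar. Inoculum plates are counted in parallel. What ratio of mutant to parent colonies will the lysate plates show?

We can follow equal numbers of each strain from the inoculum into the well. At entry, could the parent carry the mutant in with it? Internalin A acts locally, zipping membrane around the bacterium that bears it, so the mutant gains little from its neighbours. At 25 bacteria per cell, with only a small fraction entering, shared uptake should be too rare to rival the mutant's own entry.

Next, we lose the extracellular bacteria to gentamicin. Any survivors would add about equally to both counts and pull the ratio towards one. To double the ratio, they would have to slightly outnumber the internalised mutants, which is unlikely after two hours at an effective dose.

Finally, the internalised bacteria must grow, keep their plasmids and form colonies. Internalin A is not needed for vacuole escape or cytosolic growth, and there is time for only a few divisions at most. Plasmid loss and recovery after lysis should therefore be similar in these otherwise matched strains, while the inoculum plates reveal any unequal input.

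We should see about one mutant colony for every twenty parent colonies, a ratio near 0.05, or roughly 5% of all colonies. If the input isn't exactly 1:1, we divide the lysate ratio by the inoculum ratio.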